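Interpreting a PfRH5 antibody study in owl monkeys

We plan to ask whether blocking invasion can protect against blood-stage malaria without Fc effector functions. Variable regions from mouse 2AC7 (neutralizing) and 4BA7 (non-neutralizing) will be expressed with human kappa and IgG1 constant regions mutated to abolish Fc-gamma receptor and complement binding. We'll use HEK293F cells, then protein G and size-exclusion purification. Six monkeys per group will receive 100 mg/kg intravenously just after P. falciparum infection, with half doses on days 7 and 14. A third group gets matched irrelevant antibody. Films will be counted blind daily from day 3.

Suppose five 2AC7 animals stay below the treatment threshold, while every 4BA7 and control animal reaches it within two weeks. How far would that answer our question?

Suppose the study concluded that invasion blockade suffices, and that conclusion proved wrong despite well-behaved controls. The likeliest unseen step would be the Fc silencing, since mutations designed for human receptors and complement might leave some binding to the owl monkey versions. The irrelevant antibody could not reveal this because it never binds the parasite, and 4BA7 tests it only insofar as it reaches native PfRH5 equally well.

For that to reverse the conclusion, residual effector activity would have to be necessary for controlling the infection in five animals while giving no evident protection with 4BA7. This is unlikely. The contact surfaces are broadly conserved among primates, and PfRH5 is exposed only briefly during invasion, offering little opportunity for opsonization. Meanwhile, 100 mg/kg in roughly 40 to 50 mL/kg of plasma gives an initial concentration near 2 mg/mL, a level at which a potent antibody can block invasion directly.

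Another possibility is that changing the constant regions altered neutralization. Specificity resides in the retained variable regions, however, and chimeric antibodies usually preserve it. A serious loss in 2AC7 would have produced failed protection, and a serious gain in 4BA7 would have tended to protect that group. Neither fits the supposed outcome. A growth inhibition assay on the purified lots would confirm this readily.

The result would therefore answer the question well. Five of six protected, against none of six in either comparison group, is strong evidence that a neutralizing PfRH5 antibody can control blood-stage infection without Fc effector functions. Showing absent binding to owl monkey C1q and Fc receptors would tighten the claim. It applies to high antibody concentrations present from the start of infection with this strain, and it does not establish sterile protection, efficacy at vaccine-induced levels, or that an intact Fc would add nothing.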